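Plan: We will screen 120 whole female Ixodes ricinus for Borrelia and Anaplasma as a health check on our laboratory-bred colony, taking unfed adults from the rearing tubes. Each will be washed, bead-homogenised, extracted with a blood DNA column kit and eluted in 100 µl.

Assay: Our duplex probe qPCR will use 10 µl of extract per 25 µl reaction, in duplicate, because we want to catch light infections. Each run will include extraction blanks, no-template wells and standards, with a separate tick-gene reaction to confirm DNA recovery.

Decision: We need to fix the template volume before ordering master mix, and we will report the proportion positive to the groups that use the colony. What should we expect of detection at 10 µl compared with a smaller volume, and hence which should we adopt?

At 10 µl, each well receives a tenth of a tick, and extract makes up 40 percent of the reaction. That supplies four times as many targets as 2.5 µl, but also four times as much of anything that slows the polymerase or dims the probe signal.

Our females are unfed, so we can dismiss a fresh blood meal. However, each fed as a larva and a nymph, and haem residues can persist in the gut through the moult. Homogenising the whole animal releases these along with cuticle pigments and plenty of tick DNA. All of that, though, comes from a body of about 2 mg. A blood column is built to remove far more haem and handles this much tissue easily, while a tenth of one tick's DNA is an ordinary load for a probe assay.

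What would make us distrust the larger volume? Ticks collected while attached to a host would, since feeding may introduce inhibitors. Results differ between labs on that point, so it is a risk to check in any survey of such ticks. Our colony females have not attached since moulting, so it does not apply to this screen.

That leaves sampling as the deciding factor. If an extract holds ten target copies, duplicate 10 µl wells will receive at least one about 90 percent of the time, compared with about 40 percent at 2.5 µl. We therefore expect better detection of light infections at 10 µl, and will fix that volume, order the mix and run the screen as planned.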